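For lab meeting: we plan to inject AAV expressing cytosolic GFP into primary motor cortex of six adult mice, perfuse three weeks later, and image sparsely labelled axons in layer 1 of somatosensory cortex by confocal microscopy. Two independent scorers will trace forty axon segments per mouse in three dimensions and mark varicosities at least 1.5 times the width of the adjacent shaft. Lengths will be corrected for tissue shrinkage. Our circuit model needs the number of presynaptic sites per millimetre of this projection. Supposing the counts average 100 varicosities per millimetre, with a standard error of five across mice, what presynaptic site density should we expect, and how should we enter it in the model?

We would have 100 swellings per millimetre, or one every ten micrometres, which is plausible for a cortical axon. With six mice, the standard error gives a 95% interval of about 87 to 113. But the model needs presynaptic sites, so I have to ask how closely swellings correspond to them.

Shrinkage is corrected, three-dimensional tracing avoids foreshortening, and two scorers limit individual quirks of judgement. None of those worries me much. Both scorers, however, see the same cytosolic GFP, which reports axonal volume and does not mark active zones. A swelling may contain a mitochondrion or transported cargo without a synapse, while a real synapse may sit on a barely thickened shaft, though results differ between labs on how much either distorts the count. Some boutons carry more than one active zone, and those on short stalks may be missed by a rule based on shaft width.

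The shaft is also an imperfect reference. Many of these axons are thinner than the confocal resolution limit, so blurring inflates their apparent width proportionally more than that of boutons. A true 1.5-fold swelling can therefore fall below threshold. These errors recur in every mouse and never appear in the standard error. They act in opposite directions, but I have no grounds to assume that they cancel.

My recollection is that most clear cortical varicosities do bear synapses under electron microscopy, so I trust the order of magnitude. I do not have a conversion factor for this projection and threshold, however.

I would expect on the order of 100 sites per millimetre, with a real risk that the true value lies outside 87 to 113. I would enter the density as the measured 100 varicosities per millimetre, standard error five, multiplied by a separate sites-per-varicosity factor provisionally set to one. I would vary that factor from about 0.5 to 2, a range that is my guess, and calibrate it by correlative electron microscopy only if the model's conclusions change across that range.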